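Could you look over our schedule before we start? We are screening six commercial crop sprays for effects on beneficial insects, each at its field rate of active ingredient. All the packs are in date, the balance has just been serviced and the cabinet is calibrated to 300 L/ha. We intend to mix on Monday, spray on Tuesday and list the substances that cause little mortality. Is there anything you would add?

I would put chemical analysis ahead of Monday's mixing. Even a new pack can be around a quarter under strength, so a substance could make your list simply through underdosing. An overstrength pack could unfairly exclude one. Your equipment checks detect neither, and too little is known to predict which packs are affected.

Send three representative portions of each product for validated chromatography against certified standards. Ask for recoveries and replicate results, and have surprises rerun.

Use the measured content C, in g/kg, to make each batch. At your setting, V litres for a rate of R g/ha needs 1000 × R × V ÷ (300 × C) grams.

On Tuesday, take a sample for analysis from each stirred mixture as it enters the sprayer. Any that must wait should be frozen beside spiked stability controls. Weigh sprayed discs immediately at the start, middle and end, expecting 3 µL/cm².

Finally, multiply each analysed concentration in g/L by the observed deposit in L/ha. List a substance only if that figure reaches its field rate.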